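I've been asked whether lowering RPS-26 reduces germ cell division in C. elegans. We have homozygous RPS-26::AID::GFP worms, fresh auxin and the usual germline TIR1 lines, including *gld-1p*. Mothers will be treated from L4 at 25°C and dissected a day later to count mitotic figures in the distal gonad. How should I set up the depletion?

I'd be picking a tool by its tissue label. That can mislead when the measurement comes at a later stage, since acting in one place doesn't guarantee a lasting deficit downstream. With this protein, *gld-1p* leaves hatchlings unchanged even at 1 mM auxin, for unknown reasons, and hatchling work calls for *sun-1p*.

But that trouble needs a readout in the offspring, and mine is in the mother's distal gonad, where *gld-1p* mainly acts. Her progeny may well hatch with normal levels without changing a single count.

So I'll cross in *gld-1p::TIR1*, make it homozygous and run an ordinary auxin series beside untreated worms of the same strain. As in any degron experiment, I'll measure GFP in the cells being scored, then count divisions at a dose that lowers it.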